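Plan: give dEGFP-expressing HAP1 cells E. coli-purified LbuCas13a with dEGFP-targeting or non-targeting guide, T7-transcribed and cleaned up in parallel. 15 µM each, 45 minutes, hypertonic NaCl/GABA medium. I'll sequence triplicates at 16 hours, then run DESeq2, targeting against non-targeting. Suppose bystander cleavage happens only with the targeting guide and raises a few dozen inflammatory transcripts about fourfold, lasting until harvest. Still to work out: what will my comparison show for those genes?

Sequencing measures each transcript's share of the recovered RNA, and DESeq2 reports how that share differs between arms after scaling. Anything that induces inflammatory genes contributes to the counts, but only a difference between arms contributes to the fold change.

Several ingredients could induce such genes without cleavage. Protein from E. coli can carry endotoxin, T7 transcripts carry 5′ triphosphates and some double-stranded by-products, and hypertonic medium is itself a stress. However, both arms receive the same protein and treatment, with guides prepared in parallel. Without bystander cleavage, these genes might be raised over untreated cells, but should sit near a log2 fold change of zero in this comparison. Guide-specific by-products could leave some imbalance, although mimicking or cancelling a fourfold effect would require a large difference in stimulation, which nothing here suggests.

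A shared background could also hide the response by pushing the same genes close to their ceiling. That would require strong induction persisting 16 hours after a 45-minute exposure. HAP1 cells are not specialised innate immune cells and are unlikely to respond strongly to endotoxin, while the osmotic response should have largely subsided. Some RNA sensing is possible, but saturation is unlikely.

Bystander cleavage could also lower RNA broadly, and normalisation would conceal a uniform loss. The result is therefore relative to the typical transcript. A few dozen induced genes will barely move DESeq2's median-based size factors, and only substantial global loss still present at harvest would noticeably inflate their apparent rise.

Those genes should therefore appear upregulated in the targeting arm, at about fourfold, or a log2 fold change near +2. Reasonably expressed ones should reach significance with triplicates, while low-count genes will be noisier and may show smaller estimates after shrinkage. The comparison should recover the cleavage-dependent response as planned.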